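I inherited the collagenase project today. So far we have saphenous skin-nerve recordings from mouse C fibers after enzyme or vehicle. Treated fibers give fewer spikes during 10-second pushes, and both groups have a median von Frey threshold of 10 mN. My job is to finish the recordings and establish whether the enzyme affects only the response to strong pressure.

I can't conclude that from these medians. Our next filament down is 6 mN, so a fiber moving from 6.2 to 9.8 mN would score 10 either way. I'll put the feedback-controlled probe on each fiber's most sensitive spot, pilot a continuous ramp of 0 to 100 mN over 10 seconds, then fix the rate and tip. Threshold will be the force at the first spike. I'll call it spared only if the confidence interval for the group difference excludes a meaningful shift. Evidence that ramps detect more is indirect, so I'll also try filaments on those fibers.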